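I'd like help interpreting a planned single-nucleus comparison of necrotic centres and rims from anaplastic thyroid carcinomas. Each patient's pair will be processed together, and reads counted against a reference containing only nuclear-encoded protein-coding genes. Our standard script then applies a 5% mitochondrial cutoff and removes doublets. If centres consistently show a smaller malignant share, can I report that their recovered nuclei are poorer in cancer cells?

Batch effects would be most readers' first objection, but processing each pair together answers that.

A preset cutoff upstream of a proportion is more interesting, since it can create a difference by rejecting one real class. In these tumors, dying regions yield mitochondria-rich profiles, many malignant, and a 5% rule can produce just the pattern you describe.

To do so, however, it needs mitochondrial counts. Your reference contains no mitochondrially encoded genes, so every profile scores zero and that line of the script removes nothing. Raising it to 50% would return exactly the same nuclei.

You can therefore read the result in the usual way. Compare the pairs within patients, and report the smaller malignant share among nuclei recovered from the centres.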